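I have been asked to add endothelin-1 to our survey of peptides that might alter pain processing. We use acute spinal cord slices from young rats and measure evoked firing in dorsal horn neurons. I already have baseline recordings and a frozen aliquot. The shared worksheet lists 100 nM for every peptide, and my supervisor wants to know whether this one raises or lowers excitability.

I should pilot this one at 50 to 200 pM and let vessel behavior set the upper limit. My slices contain vessels, and this peptide is a potent constrictor. In amygdala tissue, even 1 nM can ruin recording stability and wipe out spikes. Following the worksheet, I could end up scoring a moving slice as inhibition. Vehicle would not catch that, and a blocker would act on the vessels too.

I will treat 100 nM as my intermediate stock, putting 25, 50 or 100 µL into 50 mL of bath. Each dose gets a fresh slice, with a large vessel near the cell imaged before and during wash-in. Any narrowing or shift sends me lower. I will take the highest dose with unchanged vessels and series resistance within 15% of baseline over 30 minutes, then compare firing and threshold current with time-matched vehicle.

The 200 pM estimate is thinly supported and comes from mouse amygdala, so my imaging has the final say. I also cannot assume that spinal neurons will be inhibited.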